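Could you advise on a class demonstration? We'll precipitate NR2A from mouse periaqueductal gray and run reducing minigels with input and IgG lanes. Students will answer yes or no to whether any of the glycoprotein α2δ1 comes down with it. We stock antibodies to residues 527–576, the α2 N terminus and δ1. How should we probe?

Reply: With a variably modified protein, I first ask whether some molecules could escape the probe, since covered sites go uncounted. The receptor Siglec-1, for example, partly evades one antibody by binding neighbouring sugars on its cell. Your internal antibody can likewise miss α2δ1 bound to NR1 or NR2B, possibly because of glycosylation, so comparing subunits takes your other two antibodies.

But that error matters when you interpret an absence or an amount. You only need to show that some α2δ1 accompanies NR2A, a pool this antibody does detect, and overlooked molecules cannot undo a positive. Run one blot with the 527–576 antibody, and have students look for a 140–150 kDa band above the IgG background.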